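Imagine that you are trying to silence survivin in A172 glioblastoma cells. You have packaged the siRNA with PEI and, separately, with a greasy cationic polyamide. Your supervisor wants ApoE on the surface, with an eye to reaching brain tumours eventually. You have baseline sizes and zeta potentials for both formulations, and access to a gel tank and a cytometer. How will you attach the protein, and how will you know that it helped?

The simplest route is the one to take. Give your polyplexes thirty minutes to assemble in 10 mM HEPES at pH 7.2, then mix in ApoE at 12.5 micrograms per millilitre and wait an hour at room temperature.

Your reading on solid nanoparticles will tempt you to lay down polysorbate 80 first. Please resist, because with polyplexes that can cost you essentially all your uptake. And look at how you would be fooled. The size is right, the charge is right, and the gel shows more ApoE than before. Only the cells reveal the failure.

So ask the cells. Compare coated complexes, uncoated complexes at matched volume and bare siRNA by cytometry, using trypan blue to quench whatever is stuck outside. Then measure survivin knockdown.

With PEI, anticipate a marginal improvement. Your hydrophobic polyamide should grip ApoE better and might raise its uptake by half or more, though the evidence is slim enough that you must check. Don't promise your supervisor brain delivery, either. A gain in culture need not carry over, and adsorbed protein may come off in blood.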